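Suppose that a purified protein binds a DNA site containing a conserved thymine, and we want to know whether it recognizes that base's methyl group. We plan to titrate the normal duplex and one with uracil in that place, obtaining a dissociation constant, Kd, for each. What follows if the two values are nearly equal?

Each titration yields a total binding energy, so ΔΔG = RT ln[Kd(U:A)/Kd(T:A)] sums every consequence of removing the methyl. A sum near zero does not require each term to be zero.

We therefore need a second comparison differing only by that methyl. Measure C:G and 5-methyl-C:G duplexes together, substituted at the same position, and calculate RT ln[Kd(C:G)/Kd(5-methyl-C:G)].

For purified phage 933W repressor at one operator position, the first ratio is near one, but the second is about five or more.

Although direct contact doesn't necessarily follow, count a clearly positive second energy as support for methyl recognition.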